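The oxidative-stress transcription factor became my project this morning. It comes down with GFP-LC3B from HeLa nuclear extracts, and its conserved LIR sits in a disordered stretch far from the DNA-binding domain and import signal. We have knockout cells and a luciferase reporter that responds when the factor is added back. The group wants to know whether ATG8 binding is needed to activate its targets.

The customary two alanines and an LC3B blot could fool me, because the factor might keep most other ATG8 partners and drive luciferase normally. Alongside that mutant, I'll therefore cut out the core and downstream flank, from −1 to +8 around the aromatic residue at 0.

Before interpreting any luciferase, I'll run wild type and both variants against all three LC3s and all three GABARAPs. A variant qualifies only if every interaction seen with wild type falls sharply. That window rests on one protein, so I'll revisit it if binding survives.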